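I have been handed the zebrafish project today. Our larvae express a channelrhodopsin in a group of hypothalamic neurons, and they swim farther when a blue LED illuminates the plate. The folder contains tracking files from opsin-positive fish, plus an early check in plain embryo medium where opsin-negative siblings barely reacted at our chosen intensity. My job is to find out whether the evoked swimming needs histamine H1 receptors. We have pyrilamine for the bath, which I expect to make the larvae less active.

Most people would put the positive larvae in pyrilamine and see whether the LED still makes them swim. But suppose it does. Larvae can see blue light, and the drug could change how they react to it. Our sibling check says nothing about drugged fish, and LED-off periods contain no stimulus to react to. I could block the pathway completely and still record a rise.

So the essential addition is negative siblings in pyrilamine, under the same LED. My plan is as follows.

1. I will assign positive and negative larvae to drug or vehicle, mixing all four conditions across each plate. Age, incubation time, intensity and previous light exposure will match.
2. I will use pilot variability to size the groups for the genotype × drug × phase interaction.
3. Every plate will get the same off, on, off schedule. An additional drugged plate with the LED left off will reveal drift.
4. For each larva, I will calculate Δ as millimetres per minute during illumination minus its baseline. Percentages would exaggerate small movements in nearly motionless fish.
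5. I will look at the negatives first, comparing Δ between drug and vehicle. Averaging those treatments together could conceal a response.
6. Within each treatment, I will calculate S = mean Δ(positive) − mean Δ(negative) and its confidence interval. S(drug) − S(vehicle), the interaction above, tests whether pyrilamine weakens the evoked swimming.

I can write that the effect survives only if S(drug) is reliably above zero. If both genotypes speed up and the interval is broad, H1 dependence stays open. If I cannot get drugged negatives, I can only report increased swimming that might be a nonspecific light response.

The evidence behind this worry is narrow and comes from mice on another drug. My fish may show none of it, and step 5 is how I will find out.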